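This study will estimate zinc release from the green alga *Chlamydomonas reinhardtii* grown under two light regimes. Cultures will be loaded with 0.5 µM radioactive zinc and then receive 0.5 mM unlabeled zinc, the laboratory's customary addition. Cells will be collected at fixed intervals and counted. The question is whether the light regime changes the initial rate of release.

The chase concentration will be checked before the regimes are compared, because a larger excess cannot be assumed to release label faster. In the bacterium *Cupriavidus metallidurans*, when it is plasmid-free, zinc-replete and in buffer, a 1 mM zinc chase yields an initial net efflux about 40% below that from 0.1 mM. That behavior has not been established in algae, so the choice here will rest on the alga's own curves.

For each regime, one tracer-loaded culture will be divided between 0.5 mM and 0.05 mM unlabeled zinc. The lower dose remains a hundred times the tracer concentration. Retention will be calculated as background-corrected cell counts at each time divided by those at the start of the chase. Paired curves will be compared across replicate cultures.

The outcome will be the initial decline in retention, reported as a net rate with its chase dose. Both regimes will be compared at one shared dose. If 0.5 mM consistently leaves more label, 0.05 mM will be tried first for the main experiment. Otherwise, the study will proceed with 0.5 mM.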